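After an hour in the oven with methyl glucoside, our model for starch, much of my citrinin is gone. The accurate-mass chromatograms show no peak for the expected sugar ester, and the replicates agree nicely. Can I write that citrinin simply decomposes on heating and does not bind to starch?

Such data arise because methyl glucoside can promote citrinin breakdown while forming hardly any identifiable conjugate. Starch behaves differently, so you cannot exclude binding. Heat citrinin dry with actual starch (140 °C, 60 minutes), digest in water with heat-stable α-amylase (95 °C, 30 minutes), and repeat the LC-MS. The intact ester is barely detectable, so subtract both H₂O and CO₂ from citrinin plus sugar. Look for protonated ions at m/z 369.154 and homologues 162.053 apart. Their structures are unconfirmed, so compare against starch and citrinin each treated separately.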